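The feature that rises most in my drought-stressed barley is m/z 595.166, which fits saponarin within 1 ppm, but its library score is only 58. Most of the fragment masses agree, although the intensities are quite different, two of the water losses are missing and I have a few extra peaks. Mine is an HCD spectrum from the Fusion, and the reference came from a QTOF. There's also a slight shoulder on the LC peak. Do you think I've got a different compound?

Saponarin is still my best bet. It is the dominant flavonoid in young barley leaves, and a score of 58 is unsurprising across instruments. Its water losses and sugar cleavages depend strongly on collision energy, so HCD can easily remove early fragments and produce others. The shoulder does deserve a check, because isomers share that exact mass and a mixed spectrum would also lower the score.

First, plot the individual fragment traces across the peak, or compare spectra from the apex and shoulder if you only have a few scans. For protonated saponarin, expect m/z 433 from glucose loss, followed by isovitexin fragments such as 415, 397, 367, 337, 313 and 283. If the extra peaks track these, collision conditions are the likely explanation. If they follow a different MS1 ion within the isolation window, you have co-isolation, and narrowing the window to about 1 m/z should help. If the shoulder appears in the exact 595.166 trace with different fragment ratios, suspect an isomer, such as another isovitexin or vitexin O-glucoside.

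Check where your MS/MS scan starts, too. With Orbitrap detection, the Fusion can lose HCD fragments above roughly five times the first mass, so a low start could hide your water losses and skew intensities. This may not hold on every Fusion, so compare your setting with a start near m/z 120 at the same energy, and keep the higher start if they return.

Next, run targeted MS/MS at separate NCE values of 15, 25, 35 and 45, using a shallower gradient. If the water losses return and the score climbs, energy explains the mismatch. Include a tenfold dilution in starting mobile phase, since a shoulder that disappears suggests overload or too strong an injection solvent. Flavone C-glycosides can also form rotamers, which tend to merge on a warmer column.

A saponarin standard is commercially available and is the best way to settle it. Look for a matching spectrum under your conditions and exact coelution when spiked in. Without one, report the feature as putative saponarin. If the shoulder resolves, integrate both peaks separately, as the drought response could belong to either.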